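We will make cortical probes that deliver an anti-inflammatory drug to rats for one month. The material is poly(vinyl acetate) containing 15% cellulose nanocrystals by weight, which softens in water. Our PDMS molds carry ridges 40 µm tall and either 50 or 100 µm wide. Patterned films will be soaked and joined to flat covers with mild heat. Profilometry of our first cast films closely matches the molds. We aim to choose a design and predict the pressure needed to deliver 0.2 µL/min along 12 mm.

The primary outcome will be channel height in cross-sections cut after bonding. Profilometry cannot serve, because films that are simply cast and peeled lose about half to three quarters of their depth during soaking and bonding. Swelling will not restore it. To preserve the shape, we will heat-press each dried film before it leaves its mold.

Devices will be prepared as follows.

1. We will cast the dimethylformamide dispersion and dry it under vacuum at 60 °C for one week.
2. We will press film and mold together between PTFE sheets at 90 °C for one hour. No pressure is established, so we will use the lowest at which test pieces survive bonding, accepting slightly shallower starting grooves.
3. We will cool and demold. Brittle films will be softened with water droplets, then redried under vacuum at 60 °C for 30 minutes.
4. Covers will also be pressed, on their flat casting slabs.
5. Both layers will soak overnight in deionized water at 20 °C, then be aligned and bonded at 50 °C for 15 minutes.

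We will section samples from every batch and calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length, Q is flow rate, w is width and h is bonded height, with h below w. Height enters as a cube, so using the mold dimension could greatly understate the pressure. Estimates for deformed channels will be labeled as rough.

Each device will be submerged and flushed with air. It will pass only if bubbles emerge solely at its outlets.

Only the 50 µm design will be implanted. The wet material is soft enough for a 100 µm roof to stick to the floor, even after pressing. Because animal evidence is thin and the width limit depends on depth, cover thickness and wet stiffness, we will recheck flow and cross-sections at explantation.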